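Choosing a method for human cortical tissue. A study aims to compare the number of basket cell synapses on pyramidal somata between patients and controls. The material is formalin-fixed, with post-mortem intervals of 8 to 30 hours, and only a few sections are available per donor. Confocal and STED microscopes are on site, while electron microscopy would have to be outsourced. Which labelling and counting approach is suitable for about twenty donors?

I would use multiplex immunofluorescence and 3D confocal counting for all donors, with STED to validate a subset. Outsourced EM would sample few cells, and ultrastructure will be uneven at these post-mortem intervals.

Label NeuN for the soma, VGAT for inhibitory boutons, parvalbumin for PV basket identity and gephyrin for the postsynaptic side. Make VGAT/PV boutons touching the soma your primary measure, with gephyrin pairing scored separately, because gephyrin is vulnerable to fixation and post-mortem delay. Record total VGAT contacts too, since reduced PV expression in patients can mimic terminal loss. If CCK baskets matter, stain another section with CB1 replacing PV.

Pilot on spare tissue spanning your longest fixation times and intervals. Compare citrate at pH 6 with Tris-EDTA at pH 9, using about 80°C for 30 minutes for free-floating sections or 95°C for 20 minutes for paraffin. Incubate thick sections in primaries for 48 to 72 hours at 4°C. Lipofuscin mimics colocalised puncta, so quench it with TrueBlack or mask it using an autofluorescence channel. GAD65/67 can replace weak VGAT, and Nissl can replace weak NeuN.

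Image with a 63x oil objective at about 70 nm pixels and 0.2 µm steps, staying within the depth where staining is even. Sample 20 to 30 pyramidal cells per donor, systematically from a random start in the same area and layer. Segment automatically, count boutons within about 0.5 µm of the surface, and divide by the surface area sampled, which accommodates cut cells.

Match groups for age, sex, post-mortem interval and time in formalin, stain matched pairs together, and score blind. Treat the donor as the replicate. With ten per group, expect to detect only large differences.

Check gephyrin pairing by STED in about three donors per group, choosing compatible dyes from the outset. In mouse cortex some real somatic synapses can lack detectable gephyrin. The evidence is mixed and may not extend to humans, so check unpaired boutons for GABA-A receptor α1 before dismissing them. If gephyrin fails altogether, use a receptor subunit throughout or report putative basket boutons. EM becomes worthwhile if your claim requires ultrastructural proof and well-preserved tissue exists.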